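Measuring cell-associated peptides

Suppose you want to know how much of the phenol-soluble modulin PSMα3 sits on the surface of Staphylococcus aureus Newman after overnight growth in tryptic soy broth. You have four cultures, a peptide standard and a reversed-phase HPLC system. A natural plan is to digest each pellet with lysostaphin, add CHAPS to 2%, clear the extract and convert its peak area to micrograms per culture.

Extract the peptide from intact cells instead. In overnight Newman cultures, lysostaphin followed by CHAPS yields less PSMα3 than a wash does, even though digestion releases more proteins. The cleared lysate is therefore not a total, and subtracting a wash from it cannot give the intracellular amount. Adsorption to released material and proteolysis are both possible causes, but washing recovers more whichever applies.

Pellet 5 ml of each culture at 2,300g for 20 minutes. Resuspend in 300 µl of 6 M guanidine hydrochloride, vortex for 10 minutes, and centrifuge at 20,400g for 5 minutes. These conditions are workable, though not necessarily optimal. A 2% CHAPS wash also works, whereas water and 5 M sodium chloride do not.

To look for breakage, remove the guanidine from an aliquot and compare it with an equal cell equivalent of lysate by SDS-PAGE. Fewer bands in the wash argue against gross lysis without excluding leakage of small peptides.

Quantify the wash by HPLC against the standard. Since some peptide may remain bound, report the result as extractable surface PSMα3.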